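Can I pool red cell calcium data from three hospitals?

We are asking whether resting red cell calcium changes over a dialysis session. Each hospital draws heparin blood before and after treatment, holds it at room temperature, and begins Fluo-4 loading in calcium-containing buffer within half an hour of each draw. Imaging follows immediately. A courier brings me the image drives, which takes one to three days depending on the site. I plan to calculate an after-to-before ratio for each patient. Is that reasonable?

Best answer: Yes, go ahead with the paired analysis.

Heparin, room temperature and a multiday courier are a bad combination when the parcel contains blood. Red cells kept warm for a day or more deplete their fuel and admit calcium more readily, inflating the resting signal. The suggested protection then is citrate-phosphate-dextrose-adenine at 4°C. Reports on it are mixed, so check it against fresh samples if you ever centralize the imaging.

Your courier carries image files. The cells went into the assay within half an hour, long before such damage develops, and heparin is perfectly suitable on that timescale. Delivery time needs no place in your model.

Subtract background from each image, take the median cell intensity for each sample, and calculate log(after / before) for each patient. Estimate the mean log ratio and its confidence interval, allowing for hospital, and exponentiate to obtain a fold change. Both samples from a patient should share loading conditions and acquisition settings. Count patients as your replicates, and report relative fluorescence, since these images do not give calcium concentrations.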